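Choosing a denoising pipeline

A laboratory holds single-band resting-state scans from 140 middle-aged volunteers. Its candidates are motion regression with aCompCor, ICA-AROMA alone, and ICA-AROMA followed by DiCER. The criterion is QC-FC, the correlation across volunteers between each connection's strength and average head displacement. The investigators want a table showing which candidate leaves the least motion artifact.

Each table entry involving ICA-AROMA should give a mean and range from about ten complete executions. The decomposition has a random starting point, and its influence persists at cohort level. DiCER compounds it, so signed mean QC-FC may cover an interval about 0.1 wide. One execution can thus misorder close candidates. Evidence for that magnitude is sparse, making your own measured spread the best guide.

With inputs and settings frozen, assign each execution a different documented seed and check that the decompositions are distinct. Take each through newly estimated tissue regression and DiCER, then filtering and connectivity. Without pooling matrices, obtain each execution's signed mean and median absolute QC-FC. The deterministic aCompCor candidate needs just one execution.

For K executions with standard deviation s, increase K until s/√K is small beside the gap between candidates. Where a rival lies within the range, state that the order depends on the execution. Judge sampling uncertainty by a paired participant bootstrap of the execution-averaged difference.

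Finally, examine distance dependence and preserved signal in every execution, trying one to five DiCER iterations, because better QC-FC can conceal losses elsewhere.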